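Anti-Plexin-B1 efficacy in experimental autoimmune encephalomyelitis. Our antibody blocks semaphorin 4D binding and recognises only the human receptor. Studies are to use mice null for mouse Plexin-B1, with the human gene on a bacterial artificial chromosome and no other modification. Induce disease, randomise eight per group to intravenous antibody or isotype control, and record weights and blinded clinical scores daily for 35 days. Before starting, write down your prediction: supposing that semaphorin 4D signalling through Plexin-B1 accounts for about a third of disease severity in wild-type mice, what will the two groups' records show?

The antibody can only help if the human receptor does the job of the mouse one. If it did not, both groups would effectively be knockouts, with equally mild disease. That would require the transgene to be poorly expressed, or its product to fail to respond to mouse semaphorin 4D or to signal in mouse cells. None of these is likely. A bacterial artificial chromosome usually carries enough regulatory sequence to give a near-native expression pattern, semaphorin 4D binds its receptor across these two species, and the intracellular signalling machinery is highly conserved. I therefore expect the control mice to behave much like wild types.

With no mouse Plexin-B1 present, all of the receptor is of the kind the antibody recognises, and the inflamed blood–brain barrier should give it some access to lesions. Complete blockade would remove about a third of the severity, and partial blockade somewhat less. Individual scores will overlap with eight mice per group, so the difference should be easiest to see in each animal's cumulative score, although statistical significance is not assured.

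My prediction is that both groups will fall ill, at roughly days 10 to 14, but the antibody group will have milder disease. If isotype controls peak at a mean score near 3, treated mice should peak at roughly 2 to 2.3, lose less weight, and finish day 35 with cumulative scores up to about a third lower.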